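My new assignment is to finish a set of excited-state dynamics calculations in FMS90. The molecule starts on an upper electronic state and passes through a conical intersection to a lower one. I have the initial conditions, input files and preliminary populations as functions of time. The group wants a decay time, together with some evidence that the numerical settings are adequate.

The obvious plan is to keep raising omax until the populations stop changing, since tolerating more overlap ought to enlarge the basis. Writing out the acceptance rules shows me why that fails. At the spawning point, the code requires |S(parent, child)| > omax. Once the child has been propagated back to the start of spawning mode, it requires |S(child, existing)| < omax. Whenever I loosen one rule, I tighten the other.

Around 0.9, I risk losing children for being too unlike their parents. Around 0.1, I risk losing them as duplicates. In both cases population can linger upstairs while norm and energy look perfectly healthy.

So I will compare 0.4, 0.5 and 0.6 on one fixed set of initial conditions and quote the decay from that interval. Should they differ, I will count successful spawns and trace each refusal to its rule.

For an actual convergence series, I will lower csthresh until spawning starts at the onset of each coupling peak. That setting can matter more than omax. Even then, I will have shown stability, and accuracy needs an exact benchmark.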